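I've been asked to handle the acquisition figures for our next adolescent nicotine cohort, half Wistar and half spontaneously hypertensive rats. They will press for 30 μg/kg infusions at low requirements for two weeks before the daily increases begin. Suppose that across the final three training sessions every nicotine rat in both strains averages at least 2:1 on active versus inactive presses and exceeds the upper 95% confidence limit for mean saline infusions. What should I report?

I'd need a second count if any rats were taking substantial nicotine while failing the lever ratio. Some adolescents like that discriminate once the requirement rises, and leaving them out can shape the strain comparison.

Here, though, every rat has met both criteria before escalation. I have no early failures to reclassify, so counting late discriminators would add nobody, and the gap is zero either way.

The usual count stands. I'll report 100% acquisition in both strains, show their intake alongside it, and move all the nicotine rats into demand testing.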